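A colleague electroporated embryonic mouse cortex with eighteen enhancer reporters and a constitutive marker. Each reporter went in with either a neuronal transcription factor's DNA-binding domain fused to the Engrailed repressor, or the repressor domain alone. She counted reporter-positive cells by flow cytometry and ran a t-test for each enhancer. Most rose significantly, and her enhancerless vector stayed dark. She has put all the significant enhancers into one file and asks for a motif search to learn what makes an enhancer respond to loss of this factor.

The motif search should wait, because the file may mix specific responders with enhancers that rose for general reasons. A dominant-negative repressor fusion can lift even unrelated reporters about 2- to 4-fold, perhaps through nonspecific activation or increased differentiation. The repressor-only control does not remove this rise, and a vector with almost no signal cannot reliably reveal it. Her search could simply return motifs common to active cortical enhancers.

I would rebuild the list as follows.

1. Add at least one enhancer from an unrelated cortical cell type, in the same backbone. This reference is the essential addition. It must give countable signal at harvest, and the factor must not specifically control it or its cell type.
2. Keep the empty vector to measure leakiness, and add known induced and repressed reporters, which should move in opposite directions.
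3. Run every reporter with each effector and the marker, using about four biological replicates in each of two independent experiments.
4. Calculate F, the mean percentage of marker-positive cells expressing the reporter with the fusion, divided by that mean with the repressor alone.
5. Calculate S = F(candidate) / F(reference). Keep a candidate only if it rises significantly and S clearly exceeds 1 in both experiments. Enhancers that track the reference are indistinguishable from background, whatever their p-values.
6. Inspect the raw percentages, since high baselines cap F and near-zero baselines make it unstable.

Only the enhancers that pass belong in the motif search. If she also wants to know where they act, she can measure overlap with a second-color cell-type reporter, although overlap alone does not establish specific induction.

The 2- to 4-fold estimate rests on little evidence, so her own references must set the bar. Modest real responses may be missed, and passing does not demonstrate direct regulation.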